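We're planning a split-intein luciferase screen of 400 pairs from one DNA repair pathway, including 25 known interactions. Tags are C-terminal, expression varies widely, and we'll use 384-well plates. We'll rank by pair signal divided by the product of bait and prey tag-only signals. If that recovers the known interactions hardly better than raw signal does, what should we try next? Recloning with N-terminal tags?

Before recloning, examine the assumption that one proportional correction suits the whole expression range. When a measurement grows more slowly than its divisor, dividing reverses the bias. RNA sequencing has this trouble: genes whose counts don't keep up with total reads look depleted in large libraries after scaling.

Your equivalent of total reads is the tag-only product, and background in this assay can fall well short of tracking it. Raw signal favours abundant proteins, the quotient favours scarce ones, and the two rankings can be about equally mediocre. You might blame the tags for interactions that the arithmetic had hidden.

Reserve wells now for dozens of presumed negatives across the full range of products. Since your proteins share a pathway, bring in unrelated partners to make them. Fit a straight line to log signal versus log product using only those pairs, estimating both slope and intercept. Then rank all 400 candidates by how far above the line they lie, and see where your known interactions land.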